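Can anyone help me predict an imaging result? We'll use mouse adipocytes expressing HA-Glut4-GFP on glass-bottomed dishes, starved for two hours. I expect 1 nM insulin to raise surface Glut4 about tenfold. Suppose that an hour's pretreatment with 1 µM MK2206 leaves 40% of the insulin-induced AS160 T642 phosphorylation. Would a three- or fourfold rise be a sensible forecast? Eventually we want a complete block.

Best answer: Your forecast converts an indicator into a yield. That tends to be too hopeful whenever the finished product has requirements that the indicator doesn't test. Lettuce making large amounts of the red reporter RUBY can grow strongly and bear yellow pollen, yet set hardly any seed on its own. Even a cautious guess from its looks can be far too high.

For you, the band is the promising appearance and surface Glut4 is the harvest. You have shaded your estimate down a little, but you may still be predicting a response that isn't there, and would then increase a dose that is already sufficient.

Be prepared for no rise at all. That figure comes from adipocytes and not from the analogy: 1 µM MK2206 can flatten the response to 1 nM insulin with plenty of phospho-T642 left. The mechanism is open and not all groups get the same result, so measure it.

Image about 50 unpermeabilized, HA-stained cells per condition in at least three experiments, covering 0.01 to 10 µM. From HA/GFP, calculate (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone). Use the lowest dose that brings this below a preset 0.05–0.10, with no cutoff for the blot, and make sure that the drug-resistant mutant Akt2-W80A recovers the normal response at that dose.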